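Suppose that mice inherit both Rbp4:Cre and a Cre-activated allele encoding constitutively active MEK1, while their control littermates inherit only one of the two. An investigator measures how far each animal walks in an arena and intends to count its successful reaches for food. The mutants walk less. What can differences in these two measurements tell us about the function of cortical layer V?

An inherited allele switches on wherever Cre acts. For this driver that includes the liver, which enlarges. To a first approximation, therefore:

Distance difference = neural effect + systemic effect.

Littermate controls lack both terms, so subtraction leaves their sum. The liver's contribution is unmeasured, but liver disease can reduce walking. Report lower spontaneous activity, possibly systemic, and isolate the neural term by delivering Cre-dependent MEK1 locally to cortex.

Reaching has its own decomposition:

Successes = attempts × success probability.

Skill lies in the last factor, so hunger need only supply enough attempts to estimate it. Chronic restriction normally supplies them, but it can sicken or kill these mutants even at 90% of initial weight. Because body weight includes liver weight, the scale could also miss wasting.

It follows that hunger should be minimal and testing should finish before it fades. After pellet familiarization, habituation and shaping, remove chow for 2-4 hours, beginning with two, and run one 5-minute session daily. Otherwise feed freely, treat controls alike and inspect condition daily. Require 20 shaping reaches, then divide successes by attempts.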